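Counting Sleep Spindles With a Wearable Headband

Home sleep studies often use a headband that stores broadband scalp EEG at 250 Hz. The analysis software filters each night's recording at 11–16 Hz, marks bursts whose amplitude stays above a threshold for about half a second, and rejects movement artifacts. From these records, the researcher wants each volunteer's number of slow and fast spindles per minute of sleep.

A burst can pass through a filter without being centered in its passband. Short oscillations occupy a range of frequencies, so a strong alpha burst at 10 Hz may exceed the threshold in an 11–16 Hz trace. Artifact rejection spares it because it is real brain activity. Measured after filtering, it appears near the lower edge and inflates the slow spindle count.

Frequency should therefore be assigned in a separate step. Extract several seconds of unfiltered EEG around each detection and compute a time-frequency spectrum, using a window long enough to distinguish alpha from spindles. Read it at the maximum of the filtered envelope. Search well past both band edges, for example from 7 to 20 Hz, and require a trough between the peak and slower activity.

Divide only the events peaking at 11–16 Hz into slow and fast classes, and report the others separately. Some lower events may be unusually slow spindles, so retain them for review.

The out-of-band share must be measured for each device and population. Plot each sleeper's peak frequencies, widen the search if they accumulate at a limit, and check ambiguous bursts by counting raw cycles.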